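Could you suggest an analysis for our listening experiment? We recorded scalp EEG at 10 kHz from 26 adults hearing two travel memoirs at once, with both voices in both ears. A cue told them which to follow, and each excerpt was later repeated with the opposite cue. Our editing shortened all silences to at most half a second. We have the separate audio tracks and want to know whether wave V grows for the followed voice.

Deal with the remaining silences first. Half-second pauses still evoke large cortical offset and onset responses that depend on attention. Deconvolution spreads them across zero lag, so equal brainstem peaks can stand on unequal baselines.

Filter the continuous EEG causally at 30–2000 Hz (first-order Butterworth), epoch, and correct clock drift. Then zero it wherever either track is silent for over 490 ms, even while the other voice continues. Preserve timing and record the fraction zeroed, because heavy masking can shrink responses.

Use that same EEG for both voices, with summed auditory nerve model firing rates as regressors. Compute `IFFT[Σ b·conj(X)·Y / mean(|X|²)]` across trials, where X and Y are regressor and EEG spectra and b is inverse EEG variance normalized to sum to one. Shift later by the model's latency.

Evidence on the shift's size is thin, so inspect long negative lags with and without masking. Compare the 4–9 ms maxima only once baselines agree. Keep both presentations of every excerpt, since different passages yield different responses even from one narrator.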